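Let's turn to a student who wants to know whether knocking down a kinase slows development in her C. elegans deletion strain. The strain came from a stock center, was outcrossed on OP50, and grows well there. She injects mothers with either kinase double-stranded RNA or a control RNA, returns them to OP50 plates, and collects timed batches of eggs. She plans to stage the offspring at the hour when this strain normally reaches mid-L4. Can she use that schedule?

Yes, she can. You would worry if she were moving the worms to HT115, because that food alone can expose a background mutation that hardly shows on OP50. The copper-importer mutation in RB2355 does just that. You would then check outcrossed lines against an independent allele on pure HT115, since even 1% OP50 can hide the trouble.

But look at how she delivers the RNA. She injects it, and the animals eat OP50 throughout, so her existing growth schedule applies. She should stage the offspring as planned and compare kinase injections with control injections.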